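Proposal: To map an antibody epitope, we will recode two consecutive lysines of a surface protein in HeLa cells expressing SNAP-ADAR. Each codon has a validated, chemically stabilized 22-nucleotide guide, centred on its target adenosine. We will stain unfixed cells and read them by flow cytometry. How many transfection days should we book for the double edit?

Review: Your calendar depends on whether two reagents that need the same place must be given separate turns. If each stays briefly and leaves a permanent change, they can share it without help. Your guides cover nearly the same bases, but such guides probably depart after editing, however well they resist degradation. Booking separate days for them would probably add handling for nothing, while the earlier edit fades in dividing cells.

Start with both guides in one mix, at 2 pmol each in 150 µL per well. Book two transfection days, giving both guides at 0 and 48 hours, and stain at about 72 hours, adjusting for your protein's turnover. The evidence for overlapping pairs is thin, so also sequence wells in which each guide has a distant, enzyme-recruiting partner. Separate the deliveries only if editing falls specifically with the overlapping pair.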